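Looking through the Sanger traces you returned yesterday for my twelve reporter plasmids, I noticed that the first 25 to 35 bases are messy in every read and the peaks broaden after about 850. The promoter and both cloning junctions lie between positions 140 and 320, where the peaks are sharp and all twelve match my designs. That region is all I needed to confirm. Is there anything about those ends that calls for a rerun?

No, nothing about those ends calls for a rerun. The first 25 to 35 bases are normally messy because very short fragments resolve poorly in the capillary, and broadening after about 850 is the usual loss of resolution at the end of a Sanger read.

Positions 140 to 320 sit well within the reliable stretch, so sharp peaks matching your designs confirm the promoter and both junctions in all twelve plasmids. Keep the original trace files with your records and go ahead with the constructs.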